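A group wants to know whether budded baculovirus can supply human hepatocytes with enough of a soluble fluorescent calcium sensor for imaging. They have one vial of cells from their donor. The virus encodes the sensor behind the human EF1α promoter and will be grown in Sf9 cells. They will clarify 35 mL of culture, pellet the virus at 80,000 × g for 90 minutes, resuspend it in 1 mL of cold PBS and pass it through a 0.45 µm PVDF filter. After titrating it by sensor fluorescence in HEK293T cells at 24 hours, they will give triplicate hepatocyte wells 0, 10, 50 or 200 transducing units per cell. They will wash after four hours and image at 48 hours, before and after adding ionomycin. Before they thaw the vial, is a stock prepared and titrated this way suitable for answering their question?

With only one vial of hepatocytes, the costly outcome would be dim cells that reflect a poor stock and say nothing about the method. Pelleting can damage or clump enveloped virions, and a filter can then remove the clumps. However, these are ordinary conditions for concentrating budded baculovirus, and dispersed particles pass through a low-binding 0.45 µm membrane. Above all, titration follows both steps. Any loss is already counted in the titre, and an inadequate yield would be evident while the cells were still frozen.

Does fluorescence in HEK293T cells really measure gene delivery? Any sensor made in the Sf9 culture could accompany the virus, but a soluble protein should mostly remain in the discarded supernatant, and it has no membrane anchor to concentrate it in the envelope. Carryover should be small beside 24 hours of expression from EF1α. The assay thus tests entry and expression in mammalian cells, which an insect cell plaque count would not. A calcium sensor that is dim at rest may cause some undercounting, but that would give the hepatocytes more virus than stated, so it would not produce an underdose.

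A HEK293T unit need not equal a hepatocyte unit. Still, hepatocytes are among the mammalian cells most receptive to baculovirus, EF1α is active in them, and the twentyfold dose range allows for a considerable mismatch, including toxicity at the top. Their strong autofluorescence is measured in the wells without virus. Washing at four hours and waiting until 48 further reduces any contribution from carried protein, while ionomycin distinguishes a dim but working sensor from an absent one.

None of these concerns is likely to make the result misleading. How bright this donor's cells will become remains uncertain, but that is what the experiment is designed to find out. The preparation and titration are suitable, and the group can thaw the vial and proceed as proposed, using the measured titre to set the doses.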